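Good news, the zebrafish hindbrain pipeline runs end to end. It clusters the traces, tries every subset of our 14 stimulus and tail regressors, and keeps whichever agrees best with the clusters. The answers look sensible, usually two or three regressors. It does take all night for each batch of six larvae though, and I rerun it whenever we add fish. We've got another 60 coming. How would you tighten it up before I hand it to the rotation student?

I'd go after the subset search first. Fourteen regressors give 16,383 subsets, and your winners usually contain only two or three. Searching up to four takes 1,470, about an elevenfold saving on that step. Time each stage on one batch to confirm that's where the night goes.

- Compute the correlations between cells and regressors once, so each subset only needs a lookup. If you score with adjusted mutual information, its chance correction can be slow, so run subsets in parallel.
- Cache preprocessing per larva. Freeze centroids from your current fish and assign new ones to them, flagging poor matches, then refit once all 60 are in.
- Check that the capped search recovers your existing winners, and extend it whenever a four-regressor set wins or regression supports more.
- Save the top ten subsets, the best at each size and their stability across fish. Correlated stimulus and tail regressors can nearly tie, or share a cluster so that the winner omits real ones. That may not happen in your fish, so simulate traces from four known regressors with realistic noise and see how many come back.
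- Give the student one command, a config file, fixed seeds, pinned packages and a small example with expected output.

If your real question is what each cell encodes, or how many variables are encoded, I'd switch to ridge regression on all 14, convolved with the calcium kernel and validated on held-out blocks of time. It should be much faster, and it catches mixed tuning that cluster matching misses. Try it on one batch before the handover, because it may let you drop the search altogether.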